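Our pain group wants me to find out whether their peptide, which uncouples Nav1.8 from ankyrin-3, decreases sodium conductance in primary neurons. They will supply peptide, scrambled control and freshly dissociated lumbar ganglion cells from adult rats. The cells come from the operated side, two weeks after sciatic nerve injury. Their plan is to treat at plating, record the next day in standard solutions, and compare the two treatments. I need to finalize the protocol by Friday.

The thing to ask with this kind of peptide is whether the neurons are in a state to respond. In uninjured, resting cultures, disrupting ankyrin binding does little to conductance, and I would have to stimulate cAMP signaling just before recording to avoid a false negative. These cells come from the injured side, however. The injury already supplies the responsive state, so the group's direct comparison is right and I will run it without a stimulation step.

1. I will split each rat's cells between peptide and scramble, so that every animal contributes to both treatments. Both get the same concentration, checked for toxicity, for 24 hours.
2. I will have the dishes coded and alternate between them during each recording day, which keeps time in culture matched.
3. I will select neurons under 30 µm across and use sodium-isolating solutions with 500 nM tetrodotoxin.
4. The holding potential will be −70 mV, with 100 ms commands running from −60 to +60 mV in 10 mV increments.
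5. Adult neurons can carry large currents and correspondingly large voltage errors. I will compensate series resistance by 60–80% and discard poorly clamped cells under criteria fixed before decoding.
6. For each cell, I will take Gmax = Imax/(Vtest − Vrev), which is peak current density divided by the distance between its test voltage and the sodium reversal potential.

For numbers, I will use 16 × (SD/difference)² cells per treatment, spread over several rats. If the smallest difference we care about equals one SD, that means about 16 for 80% power. There is little information on effect size in adult cells, so I will take the SD from our own recordings.

I will report the difference and its confidence interval, adjusted for each animal's culture. An interval wholly on the side of reduction shows activity. One that excludes our prespecified minimum effect counts against the peptide, and one that leaves both possibilities open calls for another round. The plan can go ahead as proposed.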